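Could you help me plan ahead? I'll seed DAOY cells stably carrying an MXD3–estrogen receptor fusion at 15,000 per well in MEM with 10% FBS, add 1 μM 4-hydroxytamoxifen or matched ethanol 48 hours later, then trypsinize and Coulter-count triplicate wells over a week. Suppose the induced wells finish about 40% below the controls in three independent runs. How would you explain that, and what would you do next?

We change two things when we induce: MXD3 becomes active, and the cells meet 4-hydroxytamoxifen, which ethanol doesn't control for. Could the drug alone cost us 40%? Over roughly four doublings, it would have to slow growth by nearly a fifth. Its general toxicity usually emerges at several micromolar, and 10% serum binds much of it, so at 1 μM we would expect a considerably smaller effect. Treating parental or receptor-only cells alongside will confirm that.

We should also consider crowding late in the week, but controls reaching confluence first would tend to narrow the gap, so that would not explain it.

Our likeliest reading is that sustained MXD3 activity reduces net cell accumulation, plausibly by competing with MYC for MAX and repressing growth genes. Counts cannot distinguish slower division from death, especially as floating cells are discarded before trypsinization. Next we would find when the curves separate and, around that time, measure EdU incorporation, DNA content and cleaved caspase-3, collecting the floaters too. We would include the drug-treated control line, confirm nuclear entry of the fusion, and then use a DNA-binding mutant and early expression profiling to connect the effect to transcription.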